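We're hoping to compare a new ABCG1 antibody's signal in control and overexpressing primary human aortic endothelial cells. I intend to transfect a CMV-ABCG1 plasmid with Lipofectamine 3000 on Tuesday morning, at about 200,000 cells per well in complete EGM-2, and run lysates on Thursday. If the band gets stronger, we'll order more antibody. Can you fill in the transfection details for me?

A quick attempt could make you reject a good antibody, because standard lipofection barely overexpresses anything from a CMV plasmid in these cells. You can get around four to five times as much transgene protein by leaving the kinase inhibitor MRT67307 on them for the first day.

Seed on Monday. On Tuesday, add MRT67307 to 5 µM, followed straight away by complexes containing 0.5 µg DNA per well, which is 2.5 µg per million cells. Four hours later, rinse and **refeed with complete medium that also contains 5 µM MRT67307**. That second addition is essential, since giving the drug only before or during transfection leaves expression as low as ever.

On Wednesday morning, at about 24 hours, wash the cells into drug-free medium. They will go on expressing, and further treatment won't help. Put the empty-vector wells through exactly the same additions and washes, so that a drug effect on native ABCG1 can't pass for overexpression. Harvest on Thursday at 48 hours and judge the antibody on that pair of lysates.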